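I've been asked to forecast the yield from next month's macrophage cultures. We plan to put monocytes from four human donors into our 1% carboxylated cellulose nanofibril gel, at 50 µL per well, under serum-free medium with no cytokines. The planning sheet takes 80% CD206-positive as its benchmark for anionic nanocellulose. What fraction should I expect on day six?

That benchmark is attached to a whole family of materials, although it must have come from one member. Borrowing such a number assumes that the family trait is what produces the effect. Cells can respond quite differently to surfaces that share a trait, so the number may not travel.

The trait here is negative charge. The 80% belongs to phosphorylated fibrils, and ours carry carboxylate. If I copy it, I'll promise about twice the positive fraction we're likely to get, and we may blame the donors for the shortfall.

I couldn't have worked out the order from first principles, and its cause is unknown. At comparable stiffness and substitution, phosphate gives around 80%, carboxylate 40% and sulfate 25%. My forecast is therefore about 40%, held loosely because the donor evidence is small.

To reach the benchmark, I'll request 0.5% phosphorylated gel and verify it on arrival. After autoclaving, each 950 µL gets 50 µL of 10× PBS and then 50 µL of concentrated cells, which keeps the solids close to where they started.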